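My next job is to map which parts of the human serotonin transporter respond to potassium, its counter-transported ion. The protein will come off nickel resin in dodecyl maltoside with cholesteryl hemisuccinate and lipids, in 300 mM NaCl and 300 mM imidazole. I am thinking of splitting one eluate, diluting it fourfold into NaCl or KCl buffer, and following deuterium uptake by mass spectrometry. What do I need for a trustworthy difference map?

Samples of this transporter that contain imidazole take up extra deuterium in several regions in K+, yet barely change in Na+. Both my tubes would equilibrate with 75 mM imidazole, but subtraction would leave that extra uptake looking like a potassium response. Replicates would repeat the error, and a sodium control would look clean.

I can't just discard suspect regions, since potassium really does raise uptake in two of them, extracellular loop 3 and intracellular transmembrane segment 12. I will dialyze each half into its target buffer before labeling and map only the differences that remain.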